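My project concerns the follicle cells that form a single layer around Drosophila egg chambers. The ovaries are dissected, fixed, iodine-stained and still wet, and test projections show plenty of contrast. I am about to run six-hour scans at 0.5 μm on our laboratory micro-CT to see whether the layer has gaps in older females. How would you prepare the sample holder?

Put several snug layers of reflective Mylar around a straw containing the ovaries set in cocoa butter, and check that it rotates freely. The film deflects radiant heat, which over six hours could warp or blur the follicle layer enough to mimic gaps. Letting the holder rest will not stop that heating, and motion correction cannot mend warped tissue.

Expect a homogeneous background suitable for thresholding, even though the butter is crystalline. How much the film helps remains uncertain, so scan a practice ovary with it on, then off.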